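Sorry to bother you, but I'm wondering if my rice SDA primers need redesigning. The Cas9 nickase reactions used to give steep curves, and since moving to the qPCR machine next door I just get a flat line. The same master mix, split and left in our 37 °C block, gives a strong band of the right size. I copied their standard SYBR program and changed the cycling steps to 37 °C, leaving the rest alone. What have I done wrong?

Your primers are fine, as the band from the block shows. Most likely the copied program still has its initial 95 °C hold, which is separate from the cycling steps and easy to miss. That would kill the enzymes before amplification starts.

1. Delete the initial hold, any 50 °C pretreatment and the melt curve. Use only 37 °C, for example 90 cycles of one minute, or your usual reaction time.
2. Lower the lid from about 105 °C to 40 to 45 °C if possible, since it can warm small reactions.
3. Make sure a read is still taken every cycle, in the right channel for your dye or probe.
4. Set the passive reference to none unless your mix contains ROX, and inspect the raw fluorescence, because automatic baseline subtraction can flatten an early rise.

Then split a fresh positive reaction between the machine and your block, keeping it on ice until you start.

If you still have the failed reaction, run it on a gel, away from your setup bench. No band points to heat inactivation, while a strong band points to the read settings or a missing reporter. Until the machine is sorted, you can incubate in your block and read endpoint fluorescence.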